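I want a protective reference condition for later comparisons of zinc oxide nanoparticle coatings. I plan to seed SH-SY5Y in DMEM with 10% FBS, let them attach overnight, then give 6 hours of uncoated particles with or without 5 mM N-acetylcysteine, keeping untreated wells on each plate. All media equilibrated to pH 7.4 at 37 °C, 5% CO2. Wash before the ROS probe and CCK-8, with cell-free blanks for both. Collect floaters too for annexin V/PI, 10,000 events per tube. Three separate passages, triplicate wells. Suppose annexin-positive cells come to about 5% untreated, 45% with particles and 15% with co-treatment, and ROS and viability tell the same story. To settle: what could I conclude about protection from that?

Zinc oxide particles injure cells largely by releasing zinc ions, with mitochondrial damage and oxidative stress following. N-acetylcysteine supports glutathione synthesis and also binds zinc through its thiol, so it can interrupt that sequence at more than one point. It can reduce CCK-8 reagent directly too, but the washes and blanks address that, and annexin staining with floaters included gives an independent measure of death.

There is no N-acetylcysteine-only group, so could 5 mM be harming the cells itself? Six hours at that dose is usually well tolerated, and the main practical hazard, acidified medium, is dealt with by equilibrating to pH 7.4. Any toxicity would also add deaths to the co-treated wells, making the rescue look smaller. It could not reasonably explain a fall from 45% to 15%. At worst it accounts for some of the 10 points remaining above baseline, which leaves the conclusion intact.

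Provided the three passages agree, I could conclude that co-treatment substantially protects SH-SY5Y cells against these uncoated particles at this dose over 6 hours. Particle-associated annexin positivity drops from 40 to 10 percentage points above untreated, a reduction of about 75%, with lower ROS and better viability in support. I will report it as strong partial protection, without assigning a mechanism, using passage means as n = 3. That makes it a suitable protective reference for the coating comparisons.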